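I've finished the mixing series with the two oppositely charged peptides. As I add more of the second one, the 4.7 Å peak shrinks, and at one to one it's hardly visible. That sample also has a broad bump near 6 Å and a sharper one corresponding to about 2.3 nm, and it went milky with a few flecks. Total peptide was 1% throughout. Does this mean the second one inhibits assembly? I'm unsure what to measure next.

Probably not. Milkiness, flecks and a new 2.3 nm reflection suggest that the peptides assemble together and precipitate as their charges cancel. The weak 4.7 Å peak has three plausible explanations:

- The complex packs differently, which best fits your new peaks. It may still be β-sheet, since strands can stay 4.7 Å apart in a lattice that gives no reflection there. The 6 Å bump could be sheet stacking, even though that's usually 8 to 12 Å, and the 2.3 nm peak a layer repeat, but neither identifies a structure alone.
- The solid settled out of the beam or was unevenly sampled. Measuring it directly should then restore the peak.
- You diluted the sheet former, since one to one contains only about 0.5% of the first peptide. Run each alone at 0.5% and the same pH for comparison.

Start with infrared on a one-to-one sample in D₂O, free of trifluoroacetate and matched in concentration, acidity and age. Centrifuge at about 15,000 g for 15 minutes and measure the wet pellet. Then run SAXS/WAXS on the pellet and supernatant with a matched blank, which also checks whether the bump is a subtraction artifact.

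A strong, narrow band near 1620 cm⁻¹ means the sheets survived, even without the 4.7 Å peak. Confirm fibrils by cryo-TEM, and keep the stacking assignment tentative unless you can test it on aligned fibers. If the band is missing too, the second peptide is probably diverting assembly into another structure, and a reflection near 1.15 nm would support layers. HPLC of the redissolved pellet will tell you whether it contains both peptides.

Check the pH across the series too, because peptide stocks are often acidic. If you want a uniform gel, try staying further from charge balance.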